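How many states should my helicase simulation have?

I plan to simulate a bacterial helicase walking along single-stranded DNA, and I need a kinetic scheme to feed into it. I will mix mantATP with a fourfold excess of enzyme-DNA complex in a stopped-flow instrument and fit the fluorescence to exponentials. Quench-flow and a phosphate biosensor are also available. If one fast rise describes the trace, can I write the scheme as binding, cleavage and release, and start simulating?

The usual approach is to give the scheme one step per visible phase, but that counts only what your label reveals. On single-stranded DNA, PcrA gives a fast and then a slow rise with deac-aminoATP, while the slow rise isn't apparent with mantATP, though evidence for the contrast is limited. Departing mantADP might cancel the rise as its fluorescence falls, or the dyes might sense different changes. Either way, you could leave out a state.

1. Confirm by quench-flow that your complex hydrolyzes mantATP.

2. Find out whether the product stays bound. Mix the complex with several concentrations of mantADP, all in large excess, and fit kobs = kon[mantADP] + koff. Check koff by chasing with unlabeled ADP, then calculate Kd = koff/kon. The fraction bound in your single turnover is about [E]/([E] + Kd), where [E] is the concentration after mixing. With enzyme at the Kd, expect to lose about half.

3. Most importantly, try a second label. If much product leaves, choose a hydrolyzable analog whose diphosphate binds more tightly. For PcrA, 2 µM deac-aminoATP works with 8 µM enzyme and 10 µM dT20, but measure retention for your own protein. There is no established threshold, although about two-thirds bound works for RecD2. Nearly complete retention makes cancellation unlikely, yet the dye could still be blind to a step.

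4. If a slow phase appears, check that its rate is independent of enzyme concentration. For a mant signal, also check that it persists with single-isomer 3′-mant-2′-deoxyATP.

5. Measure cleavage and phosphate release with that analog. Matching rates won't give you the order, because fast cleavage inherits the rate of a slow step ahead of it.

6. Repeat with identically labeled ATPγS, verifying negligible hydrolysis during the trace.

Enter all rates as specific to the analog. If the slow phase survives step 6, add a transition between binding and cleavage. Otherwise, run the simulation both with and without that transition, and rely on the predictions they share.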